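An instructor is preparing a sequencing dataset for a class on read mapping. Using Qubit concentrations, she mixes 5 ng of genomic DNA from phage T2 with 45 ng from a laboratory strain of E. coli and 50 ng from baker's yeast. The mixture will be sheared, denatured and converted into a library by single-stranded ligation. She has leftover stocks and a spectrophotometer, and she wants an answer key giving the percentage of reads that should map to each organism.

The tempting answer is 5%, 45% and 50%, but it assumes that a reported nanogram means the same thing for every stock. Follow the DNA from measurement to reads to see why it may not.

1. Qubit converts fluorescence into a reported mass m using ordinary DNA as its standard. T2, like T4, contains glucosylated hydroxymethylcytosine, which probably interferes with the dye. Write the actual mass as k × m, with k near 3 for such DNA and 1 for ordinary DNA. This is the main correction.

2. Absorbance does not depend on dye binding, so it can estimate k. Remove RNA and free nucleotides, then calculate R = absorbance concentration / Qubit concentration for each stock. Dividing out the usual disagreement between the assays gives k = R / R₀, where R₀ is the typical ratio of the ordinary stocks.

3. Reads are proportional to actual mass times library recovery. Single-stranded ligation recovers this modified DNA fairly well, so treat the recoveries as equal and cancel them. That would fail with multiple displacement amplification, which can cut its share a hundredfold or more.

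4. Normalizing gives share = k × m / Σ(k × m). Genome length is unnecessary because reads follow mass. Divide by length and renormalize only for genome-copy shares.

5. With k = 3, the masses become 15, 45 and 50 ng, totaling 110 ng. The key should give about 14% T2, 41% E. coli and 45% yeast. A minor component of this kind should get roughly two to three and a half times its nominal share.

6. Compare mapped reads with those values. A matching excess points to quantification error.

The dye explanation is an inference, based mainly on limited T4 data, so measure k for T2. Some library penalty may also make 14% too high. To check, sequence absorbance-balanced mixtures containing either T2 or a less modified counterpart, without applying k.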